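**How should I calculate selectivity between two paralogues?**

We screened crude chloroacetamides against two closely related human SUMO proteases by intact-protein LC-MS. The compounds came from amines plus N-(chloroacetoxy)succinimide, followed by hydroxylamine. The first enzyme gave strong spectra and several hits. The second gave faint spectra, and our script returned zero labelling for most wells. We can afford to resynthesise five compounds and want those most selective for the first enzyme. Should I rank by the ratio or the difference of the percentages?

**Best answer:** Neither works yet, because those zeros may be missing measurements. Hydroxylamine can erase one protein's signal while sparing its close relative, making every hit look selective.

Incubate each protease under your full screening conditions with DMSO, hydroxylamine alone, and amine-free reaction mixture both with and without the quench. Compare absolute protein intensity and adducts. How often this sensitivity occurs is unknown, so you need the direct check.

If hydroxylamine depresses the second enzyme's signal, rescreen it with fresh, unquenched reactions. Include reagent-only wells, which should remain mostly unmodified. Heavy additions in steps of about 76 Da mean you need less ester or purified products.

Then rank within each enzyme and quench condition, keeping expected single adducts that beat the purified parent and discarding multiple labellers. Comparing a quenched percentage with an unquenched one cannot establish selectivity. Choose your five from the first enzyme's best hits, purify them, and measure both proteases under identical conditions. Competitive profiling in lysate will then address selectivity more broadly.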